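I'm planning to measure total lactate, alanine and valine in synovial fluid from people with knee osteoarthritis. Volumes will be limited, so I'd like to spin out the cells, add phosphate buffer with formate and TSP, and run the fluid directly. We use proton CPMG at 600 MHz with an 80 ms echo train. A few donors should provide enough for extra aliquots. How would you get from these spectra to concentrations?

I would expect direct integration to underestimate them. In plasma, protein broadens metabolite lines and hides as much as half of their CPMG signal, and joint fluid contains albumin too.

Use your larger specimens to settle the calculation. Run each both intact and after methanol extraction with a recovery standard. Formate is a reasonable concentration reference, while TSP gives too little signal around albumin.

For each resolved peak in the intact fluid, find how many Hz wider it is at half height than in a matched, well-shimmed, protein-free solution. Deduct the corresponding change in formate width to remove shimming effects. With the remainder as x, multiply the concentration by (0.567x + 0.9984).

Raw values within about 10% of the extracts would persuade me that you need no adjustment. Adjusted values that still miss would turn me against this slope for joint fluid, and I would try recalibrating with an albumin titration of TSP, then check again. If the raw values fall short and the adjusted ones agree, apply the formula to every donor individually.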